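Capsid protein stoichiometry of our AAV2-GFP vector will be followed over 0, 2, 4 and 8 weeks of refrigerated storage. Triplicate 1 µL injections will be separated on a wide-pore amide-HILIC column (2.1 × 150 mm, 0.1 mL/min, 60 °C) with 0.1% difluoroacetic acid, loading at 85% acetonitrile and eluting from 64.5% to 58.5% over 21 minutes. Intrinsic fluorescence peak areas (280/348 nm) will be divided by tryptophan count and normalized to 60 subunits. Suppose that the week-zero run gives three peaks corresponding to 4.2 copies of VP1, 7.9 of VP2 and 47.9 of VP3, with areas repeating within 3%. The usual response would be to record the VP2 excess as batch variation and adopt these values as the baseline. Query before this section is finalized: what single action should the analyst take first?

Against the nominal 5:5:50, VP1 is slightly low and VP2 is nearly 60% high. That ratio is only an approximate average, and capsid composition does vary with production, so batch variation is plausible. But these numbers will anchor every later time point, and I want to know whether the measurement could have created the excess.

Injection noise cannot account for it when areas repeat within 3%, though a consistently impure peak would repeat just as well. The tryptophan correction is an unlikely source because VP2 contains the whole VP3 sequence with only a short extension, so their responses should be similar. Hot, acidic acetonitrile should largely remove folding differences, and a gradient spanning just six percentage points is unlikely to change fluorescence enough. Swapped VP1 and VP2 assignments are conceivable, but would leave me with a VP1 excess to explain instead.

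What I cannot dismiss is the assumption that three peaks mean three pure proteins. These proteins share most of their sequence, and HILIC retention can shift with modification or clipping. A VP3 variant could therefore elute under VP2, and fluorescence would not distinguish them. VP3 is so abundant that misplacing about 6% of it would supply the roughly three extra copies. That does not show that coelution is happening, but it would take very little. It matters particularly in a storage study, because a modified form that accumulates over time could masquerade as changing stoichiometry.

More injections would only confirm the precision, and a shallower gradient might reveal a shoulder without identifying it. Intact mass would readily distinguish VP2 from VP3, which differ by roughly 7 kDa, and difluoroacetic acid is compatible with that measurement.

I am unsure whether the excess is real, but confident that it needs checking before it becomes the baseline. The analyst should first run the week-zero material through the same separation with mass spectrometric detection and identify what elutes across the VP2 peak.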